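Reporter genes in nematodes are meant to show whether the regulator DAF-16 is active. The standard pair are genes that it switches on. Yet a sensory mutant can depend on DAF-16 for long life while inducing neither, mainly lowering other targets instead. Nobody knows why. In general, the absence of one consequence does not establish inactivity.

**Study problem**

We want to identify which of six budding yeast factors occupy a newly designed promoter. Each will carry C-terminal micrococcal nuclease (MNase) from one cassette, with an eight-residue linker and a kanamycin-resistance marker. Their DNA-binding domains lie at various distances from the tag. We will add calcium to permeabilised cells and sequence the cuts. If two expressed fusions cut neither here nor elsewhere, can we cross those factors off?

This plan also judges an activity by a single consequence, and will overlook any candidate that has the first without the second. The cases match in logic, though not in mechanism.

| Part | Worm | Yeast |
|---|---|---|
| Activity | DAF-16 function | DNA binding |
| Further demand | Two particular genes rise | Tethered MNase cuts |
| Mistaken verdict | Inactive | Unbound |

The list of occupants could therefore come out too short. An eight-residue linker can eliminate cleavage, probably when the tagged end is held far from DNA. Nor does it reliably buy tighter or more directional cuts.

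Worm researchers need other reporters, whereas here you can change the probe. Before rejecting either factor:

- Retag with a shared linker of about 33 residues, most supplied by 3×FLAG.
- If orientation matters, favour the terminus nearest the DNA.
- Read sites and orientation about 30 seconds after calcium addition.
- Confirm late, poor-motif peaks by an independent method.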